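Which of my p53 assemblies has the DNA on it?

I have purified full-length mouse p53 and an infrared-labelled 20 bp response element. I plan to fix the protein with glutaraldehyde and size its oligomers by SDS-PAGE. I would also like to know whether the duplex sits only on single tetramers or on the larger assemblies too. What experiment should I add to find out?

Add the duplex before fixing, run your SDS gel cold, and scan it for the dye before staining. Labelled DNA runs with the single, double and triple tetramers. You might expect SDS to strip it all off, since glutaraldehyde reacts poorly with duplex DNA, but probe stays with fixed p53. A protein stain alone would miss this, and a separate native gel would make the sizes harder to assign.

Use up to 2.5 µg p53 and up to 250 ng duplex in 50 µl. Give it 5 minutes on ice and 15 minutes at 25°C, then add 5 µl fresh 0.25% glutaraldehyde for another 20 minutes at 25°C. Do not heat the samples, and give them all the same time in SDS. Run a 4–12% MOPS SDS gel at 150 V and 4°C for about 3.5 hours.

Fixed p53 makes higher bands even without DNA, so a stained ladder does not demonstrate binding. Overlay the two images, take apparent size from the stain, and score DNA binding from the dye.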